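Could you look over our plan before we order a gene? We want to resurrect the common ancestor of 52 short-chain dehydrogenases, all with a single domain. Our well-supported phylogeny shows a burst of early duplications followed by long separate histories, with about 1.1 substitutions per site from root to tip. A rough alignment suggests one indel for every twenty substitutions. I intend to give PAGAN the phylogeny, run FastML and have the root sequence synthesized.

A gene ordered that way could encode residues the ancestor never had. When an aligner splits homologous residues into separate columns, the extra columns probably become spurious ancestral positions, which appears more harmful than merging too much. Your phylogeny is no safeguard. In deep, gappy, star-like families, the correct guide tree can worsen PAGAN and Clustal Omega near the root while improving other nodes.

1. Make your main alignment with MAFFT L-INS-i (`--localpair --maxiterate 1000`), which tends to recover such roots better.
2. Make another with PRANK and supply your phylogeny, since PRANK benefits from it at all depths.
3. Run both, untrimmed, through marginal reconstruction with likelihood-based indel inference, using your phylogeny each time.
4. Mark disagreements as uncertain, and distrust a root much longer than its counterpart or the modern enzymes.

This advice rests on limited simulations. If the candidates differ at important sites, simulate families on your tree and see which pipeline best recovers the known root before you order.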